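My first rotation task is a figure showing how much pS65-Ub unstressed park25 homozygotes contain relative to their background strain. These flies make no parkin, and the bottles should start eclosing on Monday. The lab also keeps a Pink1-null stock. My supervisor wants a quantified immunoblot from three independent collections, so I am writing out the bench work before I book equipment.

The choice that decides this figure is whether I dissolve the membranes before throwing away a pellet. My instinct would be to purify mitochondria, but the standard slow spin followed by 10,000 × g can conceal most of the mutant's excess. The labelled organelles are bloated and disrupted, mainly in muscle, and may sink with debris or shatter into slowly sedimenting pieces. That explanation is unproven. ATP5A cannot vouch for their recovery because they contain little of it. I will therefore extract whole animals.

1. I will collect males aged 2–3 days for every genotype, since age raises the signal. Wild types given 5 mM paraquat for three days will be my positive control.
2. I will make RIPA from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, add protease and phosphatase inhibitors, and keep everything cold.
3. Twelve flies will go straight into 180 µL with 1.4 mm ceramic beads.
4. I will beat them three times for 10 seconds, chilling between rounds, and then give them 10 minutes on ice.
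5. After 5 minutes at 21,000 × g, I will transfer 90 µL of supernatant.
6. I will spin that for 10 minutes at the same force and save 50 µL.
7. After a protein assay, I will run 30 µg in LDS sample buffer, transfer, stain for total protein and probe for pS65-Ub.
8. I will divide each lane's antibody signal by its protein stain, treating bands that persist in Pink1 nulls as nonspecific.

The young wild-type lane may look empty, which only means that its level is below the blot's sensitivity. If anyone later wants fractions, I will first run all pellets and supernatants against total lysate for each genotype, and accept enrichment only if the difference survives. Flight-muscle immunostaining would give me confirmation that does not depend on extraction.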